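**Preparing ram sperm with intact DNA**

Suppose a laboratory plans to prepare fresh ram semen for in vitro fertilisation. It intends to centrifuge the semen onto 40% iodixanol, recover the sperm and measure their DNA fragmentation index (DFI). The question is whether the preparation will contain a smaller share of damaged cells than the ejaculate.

In fresh stallion semen, 40% iodixanol holds up dead, fragmented and good sperm alike, whereas 30% largely separates them. Loading at 30% between 40% and 20% layers, then collecting the 20%/30% interface, lowers DFI by about two-thirds. Just over half the sperm are recovered, or about a fifth from highly fragmented samples.

Ram sperm may band differently. Spin a portion in those three layers at 1,000 × g for 20 minutes, and compare every band's count, viability and DFI with the starting semen before adopting the preparation.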